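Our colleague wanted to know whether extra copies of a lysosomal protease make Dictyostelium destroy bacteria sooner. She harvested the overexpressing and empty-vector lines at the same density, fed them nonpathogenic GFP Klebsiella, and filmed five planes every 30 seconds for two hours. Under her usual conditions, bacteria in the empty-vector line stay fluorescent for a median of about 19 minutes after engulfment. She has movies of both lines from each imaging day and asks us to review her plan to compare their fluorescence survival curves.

Her plan is sound, and she should analyze the movies she has.

A search for faster destruction runs into trouble when the control finishes almost immediately. Sparse Dictyostelium cultures can extinguish Klebsiella in 3–5 minutes, leaving few frames in which a better line could pull ahead. In that case, one would grow both lines denser to slow the baseline. Her control, however, takes about 19 minutes, or 38 frames. An acceleration has ample room to show, so there is no reason to change her cultures.

She should time each bacterium from engulfment and build Kaplan–Meier curves, censoring any that still glow when tracking ends. For each day, she should take the area under each curve (AUC) over 0–75 minutes and calculate 100 × control AUC / test AUC. Values above 100 mean faster destruction, and the independent days are her replicates.

Her matched densities make the comparison fair, and her five planes guard against scoring defocus as destruction. With the routine check that phagocytosis and macropinocytosis are similar in both lines, she can report the result for these culture conditions.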